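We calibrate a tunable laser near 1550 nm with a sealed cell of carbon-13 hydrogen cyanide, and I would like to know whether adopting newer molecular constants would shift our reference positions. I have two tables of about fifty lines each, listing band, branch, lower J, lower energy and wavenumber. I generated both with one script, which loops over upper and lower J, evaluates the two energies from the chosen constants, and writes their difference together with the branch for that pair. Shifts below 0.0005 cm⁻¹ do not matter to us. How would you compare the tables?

Join the two tables directly on band, branch and lower J, and subtract the wavenumbers.

Matching on labels goes wrong when a compiled database carries a branch letter that no longer describes the transition at the listed position. The inferred upper J is then wrong, and lines must first be identified by lower state, wavenumber and intensity. Your script produces the letter and the position from the same pair of J values, with no outside compilation in between. That source of error is absent, so there is no parent list to trace and nothing to relabel.

1. Confirm that both sets of constants describe the same isotopologue and band, and that you entered them in the same units. Check that their sign conventions for centrifugal distortion agree with your energy formula.

2. Make a one-to-one outer join on the labels. List any line found in only one table, which would usually mean that the runs covered different ranges of J.

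3. Calculate Δν = ν(new) − ν(old) for every pair. Do not require the positions to lie within a window, since the largest shifts are the ones you most need to see.

4. Plot Δν against m, where m = −J″ for P lines and m = J″ + 1 for R lines. A constant offset reflects the band origin. A slope or quadratic curve mainly reflects the rotational constants, and steeper departures at the ends point to the distortion terms.

5. Mark lines beyond the J range used to determine either set of constants, because those positions are extrapolations. Where uncertainties on the predicted positions are available, show them too.

6. Compare the absolute shifts of the lines you actually use with your limit of 0.0005 cm⁻¹.

If all are smaller, the change makes no practical difference to your calibration. If some are larger, treat them as real differences between the two sets of constants, adopt the set that is better determined over your J range, and record that choice with the calibration.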